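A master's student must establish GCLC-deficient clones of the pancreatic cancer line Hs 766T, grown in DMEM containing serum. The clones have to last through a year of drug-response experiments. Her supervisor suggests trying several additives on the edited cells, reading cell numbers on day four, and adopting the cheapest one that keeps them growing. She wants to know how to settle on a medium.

A hasty day-four verdict could approve glutathione alone, which permits short-term growth but scarcely any colony formation.

**1. Which medium should she start with, and how should she judge others?**

She should combine 3 mM reduced glutathione, freshly dissolved at 0.92 mg per mL of medium, with 100 µM β-mercaptoethanol, and maintain both from single-cell plating onward. To assess an alternative, she should seed 1,000–3,000 confirmed knockout cells per 60 mm dish and compare colonies against the combination on days 10 and 17.

**2. Why not use vitamin E or glutathione ethyl ester?**

Vitamin E guards against ferroptosis, whereas apoptosis accounts for much of the killing in these cells. The ester may leave their glutathione pool empty and is unproven for cloning. Even the working medium leaves that pool depleted, so colony growth must decide.

**3. Will this necessarily hold in her line?**

No, because reports from different laboratories disagree. She should follow viability and BODIPY C11 oxidation for 96 hours after withdrawal, comparing no addition, the combination, 10 µM vitamin E and 20 µM Q-VD-OPh, alongside a ferroptosis-positive control. Rising lipid peroxides with vitamin E rescue would justify adding ferroptosis protection.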